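Dear Tomas,

A tool that touches a living process can become part of the treatment. When antibody labels protein emerging from endothelial cells, it also traps it. An actin drug then appears to promote fusion between secretory granules, although it does little without antibody. Trapped cargo probably stalls membrane retrieval. Generally, sharing a probe between groups does not make it neutral.

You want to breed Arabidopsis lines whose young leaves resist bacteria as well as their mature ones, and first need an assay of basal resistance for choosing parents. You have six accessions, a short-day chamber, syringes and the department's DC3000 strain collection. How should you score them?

Any strain you choose will act on the defenses it measures, so its effect may depend on the leaf. It corresponds to the antibody, and age to the drug. Here, though, the risk is a lost difference, which would make ordinary parents look ideal.

Wild-type DC3000 can grow equally at both ages even when young leaves allow a coronatine-deficient mutant more growth, probably because coronatine blunts salicylic acid defenses. Experience varies between labs, so check each accession.

Since you cannot omit the bacteria, infiltrate both an existing mutant and its parent at OD600 0.0002. Verify day-zero counts and sample at 48 hours. Choose accessions where the mutant's counts are low and similar at both ages across three experiments.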